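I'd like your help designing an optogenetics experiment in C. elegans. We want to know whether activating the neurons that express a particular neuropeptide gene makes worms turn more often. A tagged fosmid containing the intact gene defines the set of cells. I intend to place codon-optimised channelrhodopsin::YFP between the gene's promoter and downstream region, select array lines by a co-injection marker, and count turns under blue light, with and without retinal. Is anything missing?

You need to establish that the channel reaches the intended neurons. The fosmid contains the gene's native introns, whereas your construct retains only its flanks. That difference can matter: glb-12 flanks drive somatic gonad expression from arrays only when native introns are present, and supplying them as separate PCR fragments is enough for usable lines.

Your neuropeptide gene may have no such dependence. If it does, though, unchanged turning could lead you to dismiss neurons that you never stimulated. Neither the marker nor the retinal control would expose that error.

1. List the neurons labelled by the fosmid, and use that list as your standard. Do this even if your optimised sequence includes synthetic introns, which might not replace the gene's own.

2. Amplify all of the native introns from genomic DNA in short products.

3. Prepare the channel construct as a linear PCR product. The working amounts are 50 ng/µL for sensors and 25 ng/µL for rescue or enzyme constructs. For a channel, my own choice would be to begin at the lower one.

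4. Make one mix containing construct, marker and intron fragments at 2–6 ng/µL. With three fragments, for example, start at 2 ng/µL each. Make a second in which neutral DNA replaces the fragments, so the totals match.

5. Establish three lines from each mix, and look for YFP in every listed neuron in about ten animals per line.

I suggest fragments first because they spare you a round of cloning. That is a saving of labour, and does not imply better expression than an intron-containing construct would give. If they prove necessary, include them with every later construct that uses these flanks without the introns. If neither mix reproduces the pattern, return to the fosmid as your backbone.

Run the turning assay on the lines whose YFP matches your list.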